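A detector recognises one small feature of its target, so any form that lacks or conceals that feature goes uncounted.

Cell biologists use the protein antithrombin to detect a modification, 3-O-sulfation, on cell-surface sugar chains. It binds only certain arrangements containing that sulfate. Deleting one enzyme can therefore abolish binding while most of the modification remains.

Veterinarians identify past infections by testing which reference viruses a serum neutralises. Serum from sheep carrying a relative of classical swine fever virus can react strongly with one genotype and weakly with another, possibly because their surfaces differ. Testing only the second hides the relationship. In both cases, a reagent is credited with wider coverage than it has.

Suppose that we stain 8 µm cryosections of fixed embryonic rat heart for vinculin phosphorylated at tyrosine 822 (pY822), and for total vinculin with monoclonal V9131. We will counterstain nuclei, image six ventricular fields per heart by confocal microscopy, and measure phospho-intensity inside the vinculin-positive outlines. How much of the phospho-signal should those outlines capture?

The outlines depend on one reagent finding every form of a molecule, and whatever it cannot recognise will be excluded. V9131 corresponds to antithrombin or the lone reference genotype, and phosphorylated vinculin to the variant that may escape. The measurement would then read low and make phosphorylation seem confined to adhesions.

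In developing mouse heart, this is what happens. Most pY822 lies in cytoplasmic puncta that V9131 and another monoclonal, V4505, do not label, possibly because the protein's conformation changes. Phospho-staining need not fall within "total" staining.

For embryonic rat, suspect that the outlines will capture only a minority, and test this before using them. Define cardiomyocytes with alpha-actinin and junctions with N-cadherin. Collect single confocal planes and measure background-subtracted pY822 over whole cells. Genuine puncta should fade after phosphatase treatment and appear with a second phospho-antibody, although these checks are weaker than a mutant lacking the site. If puncta pass both yet lack V9131 staining, abandon the vinculin outlines and report the whole-cell measurement.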